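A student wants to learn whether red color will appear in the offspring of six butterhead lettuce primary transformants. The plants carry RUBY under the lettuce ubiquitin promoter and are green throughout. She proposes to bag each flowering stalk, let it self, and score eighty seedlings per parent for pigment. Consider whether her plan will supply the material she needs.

When does this construct threaten the seed supply? The trouble arises in uniformly deep red primary transformants, which can look healthy yet give only about 0–50 selfed seeds. Those plants warrant wild-type pollen.

Which fact settles this case? Her plants are green, and green transformants with this cassette set seed reliably. Selfing also gives exactly the families she wants to examine.

What should she do? She should bag and self all six as proposed, harvest each separately, and score eighty seedlings per family.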